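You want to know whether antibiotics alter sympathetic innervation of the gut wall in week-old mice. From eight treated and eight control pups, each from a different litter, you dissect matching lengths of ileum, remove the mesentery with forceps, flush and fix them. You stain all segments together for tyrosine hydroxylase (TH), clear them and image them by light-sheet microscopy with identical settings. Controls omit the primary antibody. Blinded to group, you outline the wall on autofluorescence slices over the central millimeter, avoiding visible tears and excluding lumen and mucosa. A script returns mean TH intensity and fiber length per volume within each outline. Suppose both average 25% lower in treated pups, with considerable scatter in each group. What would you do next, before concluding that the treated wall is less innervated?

Separate litters give me independent animals, and common staining, fixed settings and blinded outlining make a batch effect or wishful measurement unlikely. Omitting the primary antibody addresses nonspecific secondary binding. The agreement between intensity and fiber length reassures me less, because both come from the same signal inside the same outline. Anything that changes which tissue lies within that outline will move them together.

Sympathetic fibers are distributed very unevenly through the wall. They enter with the mesenteric vessels and concentrate around arteries and in the enteric plexuses. In a week-old mouse, the myenteric plexus lies beneath an extremely thin layer of muscle, and pulling off the mesentery with forceps could peel away both. I avoided visible tears, but a separation along a tissue plane can leave a smooth surface that passes for intact wall on an autofluorescence slice.

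What would that do to my numbers? I would have removed one of the most richly innervated layers, so both averages could fall despite normal innervation in life. Variable peeling would produce considerable scatter. With eight pups per group, a few extra damaged specimens might account for 25%, and if antibiotics make the wall more fragile, the loss would follow treatment systematically. Blinding could not prevent that, and a significant test would not distinguish it from biology. The scatter could also be ordinary variation among pups, so I cannot decide from the script's output.

The images should separate these possibilities. Stripping would leave patches where the outer network ends abruptly and the muscle is missing, beside areas of normal density. A true reduction should appear as a sparser network within preserved layers.

My next step is to open all sixteen stacks, still coded, and examine the TH network in three dimensions alongside the autofluorescence, scoring whether the outer layers are continuous around the circumference. I will then repeat the comparison in matched, intact regions. Only if the deficit persists there will I read it as fewer TH-positive fibers in the treated wall.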